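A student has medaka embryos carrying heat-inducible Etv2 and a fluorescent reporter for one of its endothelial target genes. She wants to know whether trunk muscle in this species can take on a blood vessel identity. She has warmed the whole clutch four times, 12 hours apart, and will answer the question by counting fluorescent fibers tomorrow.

A hasty reading of blank trunks would call medaka muscle unresponsive, when the schedule may have erased the response.

**1. Why could four shocks achieve less than one?**

Etv2 normally acts briefly, and closely spaced pulses approximate sustained exposure. In zebrafish, expect robust ectopic kdrl:GFP after one shock and essentially none after four given 12 hours apart, although kdrl is a direct target.

**2. What should she do?**

She should vary the age at a single shock to find when muscle responds, then measure Etv2 clearance. Next she should compare one, two and four shocks at matched starting and imaging ages, including equally heated siblings without inducible Etv2. She should also score native vessels and edema. Cell tracking, apoptosis staining and later imaging separate death from delay, while lineage labels and perfusion confirm conversion.

**3. Is one pulse always best?**

No. The zebrafish evidence is qualitative, and cultured human cells can convert during days of continuous ETV2. She should also test continuous induction, with and without withdrawal.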